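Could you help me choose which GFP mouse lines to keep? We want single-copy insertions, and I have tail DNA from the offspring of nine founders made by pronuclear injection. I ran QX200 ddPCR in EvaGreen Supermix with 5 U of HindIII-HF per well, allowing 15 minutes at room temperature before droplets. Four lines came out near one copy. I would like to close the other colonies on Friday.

Keep every line until you have verified cutting. HindIII-HF may barely work in that mix without warming, and an intact tandem array can pass for one copy. Evidence is limited, so test it with about 140 ng of DNA and 5.5 U in 22 µL of 1× supermix. Compare 15-minute bench and 37 °C incubations on a gel, alongside uncut and buffer-digested controls. Rerun using whichever matches the digested smear, making sure the sites separate copies and spare both amplicons. Choose lines that also read one copy after separate predigestion.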